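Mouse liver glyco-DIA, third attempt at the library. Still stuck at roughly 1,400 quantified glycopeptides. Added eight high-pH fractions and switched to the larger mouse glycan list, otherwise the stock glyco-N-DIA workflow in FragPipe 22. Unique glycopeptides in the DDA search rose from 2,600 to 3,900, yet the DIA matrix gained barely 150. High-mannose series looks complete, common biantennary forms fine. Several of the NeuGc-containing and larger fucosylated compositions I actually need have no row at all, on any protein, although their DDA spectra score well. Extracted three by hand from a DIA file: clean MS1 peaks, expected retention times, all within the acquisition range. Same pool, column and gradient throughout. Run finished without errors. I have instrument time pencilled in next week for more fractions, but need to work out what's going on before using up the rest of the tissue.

Hold off on more fractions. These glycopeptides are most likely being lost at library export. FragPipe 22's stock glyco-N-DIA workflow exports only glycans with UniMod identifiers, so other compositions can score well in DDA yet vanish on every protein. More fractions or a larger glycan list cannot bypass that filter.

To confirm, follow your three examples, plus a high-mannose control, through psm.tsv, library.tsv, the main DIA-NN report and the matrix. Search by peptide and precursor m/z, since modification labels can change.

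- If they are in psm.tsv but not the library, check the log and whether their masses are in the UniMod table used by EasyPQP, the library builder. If absent, try supplying the definitions, a builder that accepts arbitrary masses or a newer FragPipe release. These fixes are unproven, so confirm that the glycans reach the matrix. Also check minimum fragment requirements.
- If they are absent from psm.tsv or have poor glycan q-values, the good scores may reflect only the peptide. Confirm that glycan assignment uses the enlarged list too. NeuGc plus fucose has the same mass as NeuAc plus hexose, so look for relabelled rows and check the NeuGc oxonium ions at m/z 290.09 and 308.10.
- If they reach the library but not the report, compare the precursor count DIA-NN loaded with the file. Confirm that it used the new library, recognised the modifications and had wide enough m/z limits.
- If they reach the report but not the matrix, check q-value filtering and glycan annotation, and build your table from the report.

Counting unique glycopeptides per composition at each stage will show the extent of the loss. A drop to zero points to a systematic exclusion, whereas gradual thinning points to sensitivity. After the fix, rerun the existing files, though don't expect all 3,900, as some will only be detectable after fractionation.

If it is still unresolved next week, quantify your priority glycopeptides in Skyline with explicit glycan masses, requiring coeluting Y ions, and use the booking for PRM confirmation on leftover digest. If your windows are narrow, around 3 m/z, you can also bypass the library for identification by searching the DIA files directly in Byonic with precursors computed from MS1.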